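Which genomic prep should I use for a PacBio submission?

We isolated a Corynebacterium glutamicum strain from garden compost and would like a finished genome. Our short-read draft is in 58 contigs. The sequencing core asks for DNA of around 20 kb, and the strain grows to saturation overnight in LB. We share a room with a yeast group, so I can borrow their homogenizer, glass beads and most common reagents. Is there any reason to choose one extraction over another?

Yes. Homogenizing this tough bacterium tends to chop its DNA to 2–8 kb, while ordinary detergent lysis can release almost nothing. Borrow your neighbours' Zymolyase instead. Although its glucanase has no yeast glucan to digest here, the bottle contains protease too, which may help detergents get through.

Harvest 25 ml of your overnight at 4,000 × g for 5 minutes. Resuspend in 2 ml containing 2% (w/v) SDS, 2% (v/v) Triton X-100, 2% (v/v) Tween-80, 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 1 mg/ml RNase A and 30 units of Zymolyase 100T. The mixture works despite the SDS.

Give it 50°C for 30 minutes, even if the yeast people say that is too hot, followed by 37°C for 3 hours. It should turn syrupy. Clean up gently with phenol:chloroform:isoamyl alcohol, precipitate with isopropanol, and look for roughly 20 kb on a low-percentage gel.

This has had little testing across strains, so include a tube without enzyme to see whether it helps yours.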